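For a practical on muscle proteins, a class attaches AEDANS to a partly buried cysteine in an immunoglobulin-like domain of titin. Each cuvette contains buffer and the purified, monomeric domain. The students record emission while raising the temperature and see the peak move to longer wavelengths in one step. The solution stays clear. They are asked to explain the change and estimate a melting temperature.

Question 1. What would most people try first?

They would read the red shift as unfolding that exposes the dye to water.

Question 2. Is that safe here?

Yes. Direction can mislead when a labelled subunit leaves a complex, because its free form may be bluer or redder than its bound form. This domain has no partner to leave.

Question 3. How is the melting temperature obtained?

Plot I450/I535 against temperature, scale it between the two baselines and fit a sigmoid. Report its halfway point as the apparent melting temperature.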